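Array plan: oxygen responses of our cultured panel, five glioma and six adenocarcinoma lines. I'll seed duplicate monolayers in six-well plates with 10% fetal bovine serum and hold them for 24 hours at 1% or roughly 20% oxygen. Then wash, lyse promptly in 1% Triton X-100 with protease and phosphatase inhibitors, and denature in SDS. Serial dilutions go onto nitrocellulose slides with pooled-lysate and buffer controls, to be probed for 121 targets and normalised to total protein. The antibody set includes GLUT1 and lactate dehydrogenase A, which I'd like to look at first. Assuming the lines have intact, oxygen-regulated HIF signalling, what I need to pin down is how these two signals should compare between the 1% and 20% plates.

Both GLUT1 and LDHA are direct HIF-1 targets, and 24 hours at 1% oxygen is normally long enough for their proteins to accumulate. Unlike HIF-1α, they are stable enough to survive brief reoxygenation during washing.

Reverse-phase arrays were developed for cell and tissue lysates much like yours, and rely on targets being extracted and recognised specifically without size separation. Soluble LDHA readily meets the extraction requirement. GLUT1 is a multipass membrane protein, so some may remain Triton-insoluble or aggregate on heating. However, hiding its induction would require losing most of the newly made protein selectively. Triton generally recovers plenty, and spotted protein need not migrate through a gel. With array-validated antibodies, I would expect at most some compression of the difference.

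Growth on plastic could give different responses from spheroids or tumours, with their oxygen and nutrient gradients, but your comparison is between monolayers, so that only limits extrapolation. Your control cells would need to become substantially hypoxic themselves to erase the contrast, which is unlikely in subconfluent wells under an ordinary depth of medium.

Expect both normalised signals to be higher at 1% than at 20% oxygen in most glioma and adenocarcinoma lines. As rough estimates, GLUT1 may rise two- to several-fold and LDHA about 1.3- to twofold, because its existing pool is already large. Highly glycolytic lines may show smaller increases. Compare each line with its own 20% plate, using the linear part of the dilution series.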